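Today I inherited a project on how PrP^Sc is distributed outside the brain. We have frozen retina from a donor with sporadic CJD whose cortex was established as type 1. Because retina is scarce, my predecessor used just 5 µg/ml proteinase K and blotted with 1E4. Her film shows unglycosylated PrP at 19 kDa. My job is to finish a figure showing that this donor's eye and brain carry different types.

I first need to know whether that band survives more enzyme. My instinct says gentle digestion leaves longer fragments, but in brain, 1E4 can show type 1 about 2 kDa too small at this dose, with 21 kDa dominating only above 25 µg/ml. Protease-sensitive abnormal PrP can look similar. The evidence is sparse even for brain, so I must test retina directly. Meanwhile, its type is undetermined.

I will divide the homogenate equally among 0, 5, 10, 25, 50 and 100 µg/ml digests, each lasting an hour at 37 °C. Type 1, type 2 and non-CJD brain will get the same treatment, as will non-CJD retina, with duplicate membranes for 1E4 and 3F4.

I can compare tissues only at doses where both references show their proper sizes and the negatives are empty. A retinal band that moves to 21 kDa would agree with the cortex. One that holds at 19 kDa with both antibodies would support the figure. If it simply disappears, I have no type, and must consider protease-sensitive PrP or too little material.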